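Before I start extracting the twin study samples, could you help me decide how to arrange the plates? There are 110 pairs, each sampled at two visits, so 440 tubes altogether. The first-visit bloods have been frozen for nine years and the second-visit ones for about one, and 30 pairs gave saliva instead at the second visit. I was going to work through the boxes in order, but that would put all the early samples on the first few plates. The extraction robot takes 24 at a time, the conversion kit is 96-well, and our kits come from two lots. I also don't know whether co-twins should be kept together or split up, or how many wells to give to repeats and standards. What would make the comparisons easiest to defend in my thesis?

Keep each pair's four tubes together through extraction, conversion and assay, and randomise pairs to batches. Batch effects then largely cancel from both the co-twin and the between-visit comparisons. Shuffle positions within each set, and balance zygosity, sex, exposure and saliva pairs across plates.

I'd use six plates, each with 18 or 19 pairs, including five saliva pairs. That takes 72 or 76 wells and leaves room for 0, 50 and 100% standards, a blank, a common reference DNA in duplicate and about six repeats, split within and between plates. Five plates would fit, but with only eight spare wells each. Use one lot per plate, three plates each.

On the robot, run five pairs plus a blank and a reference blood, giving 22 runs with room for re-extractions. If saliva needs its own protocol, keep co-twins together and intersperse those runs. Pre-sort the tubes on dry ice, and save the randomisation seed.

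No layout can separate storage time from visit, or tissue from visit in the saliva pairs. Make the 80 blood-only pairs your main longitudinal analysis, adjust for cell composition, and analyse the saliva pairs separately. Co-twin comparisons within a visit remain sound for all 110. Try a few old bloods first to check yield and integrity, and state the storage limitation in your thesis.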